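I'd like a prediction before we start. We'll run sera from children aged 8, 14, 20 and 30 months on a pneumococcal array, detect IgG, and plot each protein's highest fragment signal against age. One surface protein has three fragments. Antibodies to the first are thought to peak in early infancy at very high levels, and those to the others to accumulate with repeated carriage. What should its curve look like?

Your protein's parts are on different schedules, and the earliest is also the strongest. Picking the highest value from such a mixture gives you the history of the early part alone. Latecomers leave no trace unless they surpass it.

If the first fragment stays near its early peak and the others remain below it, the curve will be high and nearly horizontal. The first fragment will set it at eight months, possibly at saturation, and still be setting it at thirty. It would look as though repeated carriage added nothing, even with substantial gains on two thirds of the protein. The winner would never switch, either, which makes the score look more trustworthy than it is.

Other proteins may have fragments that rise in step, so establish the pattern before changing the scoring. Using normalised log signals, correlate the three fragment pairs across each child's visits, and average over pairs and children. Compare that figure with those of proteins near background, but plot these three fragments regardless, and inspect the first one's raw intensity.

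If it stays flat while the others rise, average all three log signals at every age. Should the two weaker fragments each gain 0.9 log units while remaining below it, the mean will gain 0.6 and the maximum nothing. If even the mean looks almost level, report the first region and the other two separately alongside it.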